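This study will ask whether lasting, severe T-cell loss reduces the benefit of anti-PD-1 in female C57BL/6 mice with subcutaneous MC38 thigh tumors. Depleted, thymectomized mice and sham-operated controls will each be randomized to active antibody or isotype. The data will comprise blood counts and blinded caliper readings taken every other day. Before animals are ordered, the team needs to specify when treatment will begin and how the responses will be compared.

Growth curves can reveal a difference in drug benefit only under conditions that separate the hosts. Just-palpable MC38 can respond despite severe lymphopenia, while advanced tumors can resist even in controls. Neither outcome shows that lymphopenia is irrelevant, so the study will proceed in stages.

1. Mice will receive 200 µg intraperitoneal anti-Thy1.2 one week before thymectomy. After six weeks of recovery, we will verify that blood T cells are below 20% of sham values.
2. Because laboratories disagree on whether larger tumors respond, an isotype-controlled pilot in intact mice will cover several sizes, including just palpable and 100–200 mm³, all in the thigh.
3. Hosts will be compared at the largest responsive size. Reproducible separation will fix antibody alone as the design. Equal benefit will prompt a more demanding setting.
4. If advanced tumors are unresponsive in controls, new cohorts will receive 100,000 cells. At 100–150 mm³, defined as day 0, they will receive 12 Gy locally and 4 mg/kg intraperitoneal cisplatin. Anti-PD-1 or isotype will follow at 10 mg/kg intraperitoneally on days 2, 5 and 8.
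5. The first run will include blood T-cell counts before and after chemoradiotherapy, which might itself deepen the shortage. Work will continue only if shams clearly benefit from anti-PD-1.
6. Log volume will be analyzed in a mixed model with mouse-level random effects. The primary test will be the host × treatment × time interaction.
7. Additional cohorts given only chemoradiotherapy will be sampled on days 6, 9 and 12. We will count PD-1-positive and PD-1-negative tumor CD8 cells separately and obtain absolute numbers of CD44-positive, PD-1-positive CD8 cells in draining nodes. Tumor CD8 totals and node percentages can miss the deficit.

We will report every setting tested and restrict any conclusion from the combined regimen to blockade after chemoradiotherapy.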